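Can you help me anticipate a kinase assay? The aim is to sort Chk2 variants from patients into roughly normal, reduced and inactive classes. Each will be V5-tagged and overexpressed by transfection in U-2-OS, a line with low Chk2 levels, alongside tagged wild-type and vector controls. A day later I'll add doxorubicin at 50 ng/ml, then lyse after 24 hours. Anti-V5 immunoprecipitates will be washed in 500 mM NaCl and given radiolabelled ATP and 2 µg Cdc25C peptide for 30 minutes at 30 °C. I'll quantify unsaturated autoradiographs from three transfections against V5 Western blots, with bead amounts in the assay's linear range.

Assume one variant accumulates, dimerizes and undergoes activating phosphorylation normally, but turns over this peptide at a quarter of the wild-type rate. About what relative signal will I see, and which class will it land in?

Let's start with what darkens the film: radioactive phosphate transferred to the Cdc25C substrate by any kinase on the beads. Chk2 also labels itself, but that runs at a different position, so we can score the substrate band alone.

What else could label that band? Endogenous wild-type Chk2 could pair with our tagged variant and come down with it, and the vector control would miss this because it has no bait. Let's size that up. To lift a quarter-rate variant to even half of the wild-type signal, we would need roughly one fully active endogenous molecule for every two tagged ones. We are overexpressing in a line with little Chk2, so tagged molecules should greatly outnumber endogenous ones. Activated Chk2 dimers also tend to separate, and we are washing in 500 mM salt. We might gain a few percentage points, but hardly a change of class.

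Other kinases, such as Chk1, can phosphorylate Cdc25C too, but the tag-specific pull-down and stringent wash should remove most of them. What sticks to the beads appears in the vector lane, which we subtract. A completely dead variant should therefore sit at or just above that lane, well below a quarter of wild type.

Could we compress the difference by letting wild type exhaust the substrate or saturate the film? That would make the variant look too healthy, but our linear bead range and unsaturated exposures cover both possibilities. Since the variant accumulates and activates normally, dividing by V5 compares equivalent amounts of activated enzyme.

We should therefore see about 25% of the wild-type signal after background subtraction and V5 normalization, with roughly 15–35% being a reasonable spread for blot-based measurements. The band should be clearly weaker than wild type and clearly above vector, placing the variant in the reduced class.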